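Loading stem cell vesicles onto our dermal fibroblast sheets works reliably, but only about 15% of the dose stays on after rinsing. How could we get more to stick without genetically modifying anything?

My first move would be to load in a much smaller volume. Vesicles diffuse slowly and barely settle, so under a few millimeters of medium most never reach the sheet. Drain it, apply the same dose in about 30 to 50 µL per cm² of serum-free medium containing calcium and magnesium, and leave it for two hours at 37°C in a humid chamber. A silicone ring keeps the liquid in place.

The next possibility is that you're saturating the sheet. Compare your usual and reduced volumes at full and quarter doses, measuring vesicles in the sheet, leftover medium and rinses. If the smaller volume helps, delivery was limiting. If the quarter dose gives a much higher percentage retained, capacity is limiting, so load both faces or give several smaller doses a few hours apart. Include a well without cells, because loss to plastic is the third candidate. Low-binding tubes and blocking with 0.1 to 1% albumin usually reduce that.

If those changes fall short, I'd trap the vesicles in a thin fibrin layer, which removes the need for binding sites. Mix them into fibrinogen at about 5 mg/mL, add thrombin to 1 to 2 U/mL, spread immediately and allow 20 to 30 minutes at 37°C before rinsing. Fibroblasts digest fibrin, so add aprotinin if it must last for days. If you'd rather avoid added material, sandwich the dose between two sheets. Collagen-binding peptides attached through a lipid anchor are another option, but take more optimization and cleanup.

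You could also try heparinase I/III on a spare sheet for an hour at 37°C, rinsing before loading, since heparan sulfate on fibroblasts can hinder attachment of their own vesicles. It helps uptake in other systems and stem cell vesicles may need it, so compare with a mock-treated sheet.

Check how the 15% is measured, too. Lipophilic dyes transfer to cells and form particles of their own, while particle counts include the fibroblasts' own vesicles. A covalent label with free dye removed, read against standards spiked into sheet lysate, is more trustworthy. Choose the winner on retention at 24 hours and your functional assay, since firmly trapped vesicles may be less available to cells.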